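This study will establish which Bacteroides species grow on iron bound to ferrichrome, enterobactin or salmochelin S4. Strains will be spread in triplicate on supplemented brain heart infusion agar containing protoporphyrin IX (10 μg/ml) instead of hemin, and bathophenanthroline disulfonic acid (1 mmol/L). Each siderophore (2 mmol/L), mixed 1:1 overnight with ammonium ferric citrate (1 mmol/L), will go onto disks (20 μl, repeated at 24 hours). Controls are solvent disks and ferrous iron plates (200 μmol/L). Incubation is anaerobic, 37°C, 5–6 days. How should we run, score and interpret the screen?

Your readout depends on the siderophore being the only usable iron source, so it is worth checking whether leftover ferric citrate could feed the cells. After mixing, you have 1 mmol/L siderophore and about 0.5 mmol/L iron. All three siderophores bind one ferric ion far more tightly than citrate does, so a twofold excess and overnight loading should leave very little behind. Each application contains only about 10 nmol of iron in total, against roughly 25 µmol of bathophenanthroline in a 25 ml plate, which will trap stray iron as it is reduced. Citrate-derived growth would require a substantial loading failure, which is unlikely provided you start with iron-free siderophores.

The ferrous control needs a little care. Three chelator molecules bind each ferrous ion, so 1 mmol/L could sequester all of your 200 µmol/L iron. Make those plates without chelator, keeping the protoporphyrin IX, which lets Bacteroides make heme without giving them an iron source.

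The screen should work as designed. Spread a light, washed, standardised inoculum on pre-reduced plates, protect them from light, space the disks well apart, and make the second application anaerobically. At days 5–6, photograph the plates and record the diameter and density of growth around each disk. Score a strain positive when it produces a reproducible halo with no corresponding growth around the solvent disk. Score it negative only when it grows on the ferrous plate but produces no halo. Failure on the ferrous plate, or a lawn across the chelated plate, makes that test uninterpretable.

You can read a halo as use of iron supplied by that siderophore, although it does not identify the transporter or prove uptake of the intact complex. Treat halo size as semiquantitative, since the compounds diffuse differently, and report results by strain before generalising to species.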